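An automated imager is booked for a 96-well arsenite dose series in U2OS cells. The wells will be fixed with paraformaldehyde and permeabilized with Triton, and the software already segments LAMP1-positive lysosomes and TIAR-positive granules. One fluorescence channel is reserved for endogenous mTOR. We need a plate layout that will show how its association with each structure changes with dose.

Start from what the camera records. After background subtraction, the signal from antibody a in compartment c is roughly S(a,c) = k(a,c) × M(c), where M is the local mTOR concentration and k is detection efficiency.

Using one antibody throughout assumes that k is adequate in both compartments. After arsenite, however, Cell Signaling 7C10 reveals lysosomal mTOR, whereas Santa Cruz sc-1549-R reveals granule mTOR. Wherever k approaches zero, the dose curve stays flat whatever M does, and extra replicates cannot rescue it.

Each compartment therefore needs its own antibody. Since both are rabbit, each also needs its own wells. At every dose, including zero, assign matched wells to 7C10 with LAMP1 and to sc-1549-R with TIAR. Calculate E = mean intensity within the marker mask / mean intensity in adjacent cytoplasm, and plot two separate curves. The k values remain unknown, so these curves cannot yield fractions of total mTOR.

This selectivity rests on qualitative observations. Before filling the plate, check both patterns in U2OS cells, with mTOR knockdown wells to test specificity.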